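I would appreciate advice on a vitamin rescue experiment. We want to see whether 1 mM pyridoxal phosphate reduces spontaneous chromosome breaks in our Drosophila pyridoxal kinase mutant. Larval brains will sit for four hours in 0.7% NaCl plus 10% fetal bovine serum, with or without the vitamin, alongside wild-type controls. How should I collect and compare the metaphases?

Add colchicine to 10 µM in every dish for the last 90 minutes, then carry out your usual hypotonic treatment and fixation. These mutants resist colchicine when incubated with added glucose, and tyrosine helps in that case. Your recipe has no added sugar, so all groups should lose their spindles without it. Score around 800 metaphases over at least eight brains per group, and compare the per-brain values of 100 × aberrations / metaphases. A lower frequency in the supplemented mutants indicates rescue.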